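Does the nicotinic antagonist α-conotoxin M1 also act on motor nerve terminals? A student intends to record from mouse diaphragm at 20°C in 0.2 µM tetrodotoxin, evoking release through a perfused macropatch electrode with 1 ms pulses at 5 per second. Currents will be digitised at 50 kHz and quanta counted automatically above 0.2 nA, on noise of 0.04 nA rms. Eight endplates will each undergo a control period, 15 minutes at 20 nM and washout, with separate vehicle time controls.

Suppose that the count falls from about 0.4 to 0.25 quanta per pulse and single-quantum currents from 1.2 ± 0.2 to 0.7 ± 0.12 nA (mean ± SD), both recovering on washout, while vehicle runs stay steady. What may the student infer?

The obvious reading is that the toxin has two effects. Single-quantum currents shrink by about 42%, as expected from block of postsynaptic nicotinic receptors. The number of quanta per pulse falls by about 38%, which points to reduced release from the nerve terminal.

The second inference would fail if postsynaptic block pushed many quantal currents below the detection threshold, because quanta that were still released would go uncounted. To explain the whole fall from 0.4 to 0.25, nearly four in ten events would have to drop below 0.2 nA.

The amplitudes rule this out. In toxin, the mean of 0.7 nA lies 0.5 nA above threshold, which is about four standard deviations. Even adding the 0.04 nA recording noise separately raises the spread only to about 0.13 nA. For a roughly normal distribution, far fewer than one event in a thousand would be missed, and moderate skew would not bring that near 38%. Nor do the detected events look like the upper part of a truncated distribution, since they would then crowd against the threshold. Instead, the mean and standard deviation have shrunk together, leaving the coefficient of variation at about 17%, as expected if the whole population was scaled down and remained visible. The threshold is also five times the noise, so false counts should be rare.

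Recovery on washout and steady vehicle runs argue against rundown or electrode drift, while tetrodotoxin and direct depolarisation remove nerve conduction failure as an explanation.

The original reading therefore holds. The student may infer that, under these conditions, 20 nM α-conotoxin M1 reversibly reduces evoked quantal release by about 38%, indicating a presynaptic action in addition to its postsynaptic block.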